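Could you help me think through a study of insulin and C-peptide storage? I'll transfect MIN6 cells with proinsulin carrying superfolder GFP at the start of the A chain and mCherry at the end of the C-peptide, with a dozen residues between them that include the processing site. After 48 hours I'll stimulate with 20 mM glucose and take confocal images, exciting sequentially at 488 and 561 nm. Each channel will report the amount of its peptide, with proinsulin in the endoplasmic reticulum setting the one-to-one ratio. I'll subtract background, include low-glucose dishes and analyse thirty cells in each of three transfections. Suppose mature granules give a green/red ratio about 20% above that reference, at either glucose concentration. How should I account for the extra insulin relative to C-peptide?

Your calibration assumes that each fluorophore is equally bright in proinsulin and in the processed peptides. In the endoplasmic reticulum, however, GFP and mCherry are joined by only a dozen residues, close enough for Förster resonance energy transfer. Some GFP excitation passes to mCherry, dimming the green. Cleavage in granules separates them and restores that emission, while red fluorescence excited directly at 561 nm is essentially unchanged. Sequential excitation reduces bleed-through but does not prevent this quenching.

The size fits well. If the transfer efficiency in proinsulin is E, complete separation raises green/red by a factor of 1/(1 − E). A 20% rise needs an efficiency of only about 17%, which is quite ordinary for such a closely linked pair. It would also appear at either glucose concentration.

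The compartments differ in pH and protein age too. Granule acidity dims GFP more than mCherry, and the slower-maturing mCherry has had longer to become fluorescent in granules. Both effects lower green/red, so they cannot explain your increase, although they could hide part of a larger dequenching effect. Selective loss of C-peptide is possible, but you would need to lose roughly a sixth of it, and these images give no independent evidence for that.

I would attribute the apparent excess to loss of energy transfer on processing, with insulin and C-peptide most likely still stored about one to one. To check, bleach mCherry in both compartments, ideally in fixed cells to prevent exchange. Green should rise substantially in the reticulum and much less in mature granules. GFP lifetime imaging would also work. Then recalibrate using the unquenched green signal, with pH equalized and red maturation accounted for, or compare with a construct whose fluorophores separate. Only an excess surviving those corrections would call for a storage explanation.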